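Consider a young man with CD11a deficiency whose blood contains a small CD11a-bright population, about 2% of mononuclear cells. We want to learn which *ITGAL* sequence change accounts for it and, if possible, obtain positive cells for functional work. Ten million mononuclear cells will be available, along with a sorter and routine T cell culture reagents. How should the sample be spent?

Begin with what the sequencer receives. If a fraction f of cells carries a change on one allele, that change makes up about f/2 of the gene copies. Here that means 1% in bulk DNA, but nearly 50% in purified positives. We therefore need to sort.

Now consider growing the cells first. If positives multiply by a factor P and the rest by N, the positive fraction becomes fP / [fP + (1 − f)N]. Deficient T cells proliferate normally with CD3/CD28, making N large. Revertant memory cells seem to fail with CD3/CD28 or PHA, although only anecdote supports this. Supposing P = 1 and N = 100, our 2% becomes about 0.02%. Whatever the true factors, conventionally expanded lines have no detectable surface LFA-1, even from patients with revertants.

It follows that most of the sample should be stained for CD11a and T cell subsets and sorted uncultured. Sequence *ITGAL* from the positives, with negatives for comparison, seeking a restored allele or compensating mutation.

Before attempting a line, test division directly. Stimulate dye-labeled, unsorted cells for five days, staining CD11a only on a day-0 portion and at harvest so that antibody cannot interfere. Compare division and absolute counts within CD4, CD8 or γδ cells. Rely mainly on whether positives divide, because activated naive cells swell the memory gate. Division justifies trying sorted cells with feeders or cytokines, which may or may not sustain them.

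For dependable numbers, correct the deficient line with CRISPR-Cas9 and a donor template. Sort the expected 20–30% positives after four days, expand them, and confirm ICAM-1 adhesion and migration. Their likeness to natural revertants is undetermined.

Why would revertants fail to grow? Nobody knows. Terminal differentiation is one guess, but low input, handling or unsuitable stimuli could also be responsible. Direct sequencing works under any of these explanations, so sort his cells on the day they arrive.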